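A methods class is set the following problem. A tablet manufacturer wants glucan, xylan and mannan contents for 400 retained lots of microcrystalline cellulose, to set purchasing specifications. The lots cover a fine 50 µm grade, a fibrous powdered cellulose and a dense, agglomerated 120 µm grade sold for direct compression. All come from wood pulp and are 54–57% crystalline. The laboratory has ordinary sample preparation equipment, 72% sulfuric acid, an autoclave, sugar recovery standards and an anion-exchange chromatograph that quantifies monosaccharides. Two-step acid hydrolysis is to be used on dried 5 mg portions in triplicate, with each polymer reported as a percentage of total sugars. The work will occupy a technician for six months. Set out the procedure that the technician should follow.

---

The standard procedure assumes that cold or gently warmed 72% acid disperses all the cellulose before dilution, because the autoclave step does little to whatever remains solid. So I would first ask whether these three grades will meet that assumption equally.

Crystallinity should not separate them, since it spans only three percentage points. Sugar destruction is real, particularly for xylose, but the recovery standards correct for it. A 5 mg portion is small, yet it contains thousands of particles, and triplicates will expose sampling scatter.

Physical form is harder to dismiss. Fine powder and open fibres should wet readily, whereas a dense agglomerate may swell into a gelatinous skin that shields its core. Any surviving core would probably be enriched in cellulose, since xylan and mannan hydrolyse more easily. That grade would then appear richer in hemicellulose than it is. Triplicates could agree closely, soluble standards would notice nothing, and reporting percentages of total sugars would conceal the missing glucan. I cannot say that this will happen, but it is a credible route to a false purchasing specification, and it is cheap to address.

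The technician should therefore grind every lot to the same fine powder before drying and weighing. Before starting the series, a few lots of each grade should be run at two grinding times, comparing total anhydrosugar recovered with the dry mass weighed in. Adopt the shorter time if all grades give roughly 95% recovery or better and further grinding changes neither yield nor composition. Otherwise, extend the grinding and repeat.

For the analysis itself, mix each of three dried 5 mg portions thoroughly with 72% acid and hold at 30 °C for an hour, stirring periodically. Dilute to 4% acid and autoclave at 121 °C for an hour alongside the recovery standards. Chromatograph at dilutions suited to glucose and the minor sugars, correct for losses, and multiply hexoses by 0.90 and xylose by 0.88. Express each polymer as a percentage of the total, and commit to all 400 lots once the ground grades recover equally well.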